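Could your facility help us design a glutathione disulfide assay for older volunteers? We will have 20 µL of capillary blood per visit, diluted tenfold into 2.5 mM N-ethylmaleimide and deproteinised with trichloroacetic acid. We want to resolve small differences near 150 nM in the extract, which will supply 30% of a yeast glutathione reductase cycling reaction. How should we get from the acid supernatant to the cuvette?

With a scarce target and so large a share of extract, the liquid carrying the target becomes a major ingredient of the assay. Anything left in it by earlier steps can restrain the reaction. Nanopore users reportedly find that pipetting more DNA can give a worse sequencing library, because more elution buffer goes in too.

You must extract the N-ethylmaleimide, since it inhibits the reductase, but a little solvent will stay in the water and probably act as that buffer does. Your rates would shrink and small differences would blur. Matching the standards would correct the bias without recovering the signal.

The choice of solvent decides how much you lose. Dichloromethane takes away roughly half the rate, chloroform and ethyl acetate take more, and 1-octanol takes only about 5%. Give 150 µL of supernatant three two-minute extractions with 750 µL of octanol, spinning and discarding the upper phase each time. No evaporation is required. Add the aqueous phase to 350 µL of 0.2 M phosphate, pH 7.4, with 5 µL of 2 M Tris base, and assay it against identically prepared standards.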